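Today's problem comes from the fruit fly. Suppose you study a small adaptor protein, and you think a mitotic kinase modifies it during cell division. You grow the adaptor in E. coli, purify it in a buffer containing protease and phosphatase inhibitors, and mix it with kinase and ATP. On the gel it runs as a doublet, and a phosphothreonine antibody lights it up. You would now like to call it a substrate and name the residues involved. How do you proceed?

You begin by asking what was on the adaptor before it met your enzyme. E. coli has kinases too, and a protein with no kinase domain can emerge carrying phosphate on serine, threonine and tyrosine. Neither an antibody nor a mass spectrometer tells you who put it there.

So here is the step that matters most: measure the untreated preparation. Blot it, and run mass spectrometry allowing phosphate on all three residues. Phosphopeptides, or a signal that falls after phosphatase treatment, indicate real phosphate. Examine both bands of your doublet separately, because the faster one may be modified too. Then stay with that batch throughout. Your inhibitors may have preserved phosphate that another purification would lose.

Can't you just strip it off? You can try, but check afterwards. Lambda phosphatase may clear one band and merely weaken another, and alkaline phosphatases may do nothing visible. A stubborn signal therefore doesn't prove that your antibody is misbehaving. And remove or inhibit the phosphatase before the kinase goes in.

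Next, measure what is newly added. Your best choice is gamma-labelled radioactive ATP, since the old phosphate stays invisible. Include tubes without substrate, without kinase and with inactive kinase. If you must use antibodies, keep the exposure unsaturated, divide each phospho-signal by the amount of adaptor, and subtract the no-kinase ratio from the complete-reaction ratio. Believe the difference only if it repeats and needs both ATP and active enzyme.

Finally, map treated and untreated protein side by side. Your kinase gets credit for sites that appear or grow, and mutating those should reduce new incorporation. Stretches without peptide coverage remain unknown. A site acquired in bacteria may never be used in the fly, whatever prediction software says.

How common is this background? The evidence is too thin to say. If your untreated protein shows nothing, ordinary controls will do.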